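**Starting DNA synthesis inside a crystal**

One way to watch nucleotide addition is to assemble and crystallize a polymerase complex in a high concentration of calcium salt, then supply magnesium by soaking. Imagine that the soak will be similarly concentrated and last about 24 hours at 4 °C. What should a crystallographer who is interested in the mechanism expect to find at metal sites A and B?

Plan to identify site A from its own density and geometry, and allow for a mixture. Calcium can remain its main occupant after this treatment, even when B has become entirely magnesium and much product has accumulated. Assuming complete replacement can therefore put the wrong metal into a mechanism. The behavior is known only from occupancy refinement in a single crystal form of human polymerase lambda, and other forms or warmer soaks may differ.

Prepare parallel models containing magnesium, sodium and calcium plus magnesium at A. Refine each with weak metal-oxygen restraints, and inspect the distances, B-factors and difference density. Where these are inconclusive, seek calcium in an anomalous difference map, using sulfur or phosphorus peaks to confirm sensitivity and a longer wavelength if necessary.

Accept magnesium when it accounts for the density and lies about 2.1 Å from its ligands. For distances around 2.4 Å with no surplus density, use the anomalous signal to tell sodium from partly occupied calcium. Where long distances coincide with surplus density or an anomalous peak, model calcium and refine its share.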